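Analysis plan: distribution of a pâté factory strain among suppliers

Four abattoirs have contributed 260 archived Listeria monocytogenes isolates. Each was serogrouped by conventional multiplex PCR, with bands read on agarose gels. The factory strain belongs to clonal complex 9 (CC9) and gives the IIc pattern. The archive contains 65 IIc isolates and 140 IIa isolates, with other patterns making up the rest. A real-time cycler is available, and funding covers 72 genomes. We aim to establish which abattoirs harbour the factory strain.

The band that separates IIc from IIa is lmo1118. This gene can be missing from some members of a CC9 clone, probably through deletion involving flanking insertion sequences. Those members read as IIa, so sequencing only IIc isolates could wrongly clear an abattoir. Exclusion will require positive identification of a different CC.

1. We will list the CCs recorded at each abattoir, or those common in meat production where records are lacking, and inspect available CC9 genomes for loss of the gene.

2. We will calibrate qPCR assays for the other CCs on known positive and negative isolates at similar DNA concentrations. Each cycle threshold cutoff will lie just above the early true-positive cluster, because published cutoffs can admit signals from the wrong CC.

3. IIc isolates will remain candidates. The others will pass through the assays in order of CC frequency and leave only on a clear positive. Intermediate signals will confer no assignment.

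4. Unassigned isolates will have their species confirmed and take priority for sequencing. Remaining places will cover IIc isolates across abattoirs and dates, plus a few excluded isolates as a check. If places run out, we will sample both candidate groups and list the rest as unresolved.

5. Genome-wide distance to the factory strain will define a match, whatever the gel showed.

6. We will estimate the share of CC9 missed by the gels as Uf/(P + Uf), where P counts IIc isolates, U counts unassigned isolates, and f is the CC9 fraction among sequenced unassigned isolates. We will search raw reads from missed isolates to separate gene loss from failed PCR, since the region can assemble poorly.

Frequent loss is documented only narrowly and may be negligible in this archive. Step 6 will tell us. If the abattoirs hold many unexpected CCs, the added assays will save fewer genomes.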